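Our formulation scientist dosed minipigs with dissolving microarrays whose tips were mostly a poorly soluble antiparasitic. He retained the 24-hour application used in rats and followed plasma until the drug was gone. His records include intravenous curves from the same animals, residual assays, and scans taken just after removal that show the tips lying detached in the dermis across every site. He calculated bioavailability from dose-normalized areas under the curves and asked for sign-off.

The calculation is appropriate, and the wear time can stand. Borrowing a rat schedule causes trouble when drug-rich, poorly soluble tips hydrate so slowly in living minipig skin that they are still attached at removal. They then come away with the backing, and low exposure reflects a depot that never formed.

Here the scans show detached tips in the dermis at every site. That observation comes from the live target species at the actual removal time, so separation was achieved. Longer wear has no attached tips left to release, and repeating the work with extra wear-time groups would use animals needlessly.

Proceed with F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Use each animal's own intravenous curve, multiply F by the load to obtain its absorbed dose, and report individual values with their mean and spread. Keep the residual assays as a mass-balance check, since absorption should not exceed load minus residual. The report can be signed off on that basis.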